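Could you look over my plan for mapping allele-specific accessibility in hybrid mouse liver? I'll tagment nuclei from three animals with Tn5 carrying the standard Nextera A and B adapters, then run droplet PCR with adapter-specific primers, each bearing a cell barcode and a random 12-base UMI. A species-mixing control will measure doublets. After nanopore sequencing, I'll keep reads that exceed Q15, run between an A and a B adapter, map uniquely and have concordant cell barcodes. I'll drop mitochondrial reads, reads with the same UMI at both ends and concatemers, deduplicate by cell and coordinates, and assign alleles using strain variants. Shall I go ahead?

Your filters suit the library you are making. Standard Tn5 produces A-A and B-B fragments as well as A-B, so requiring one of each adapter forgoes about half the fragments. That is the usual cost of Nextera chemistry, however. The same-adapter products amplify poorly anyway, and the loss is indifferent to allele.

The UMIs could have caused trouble, because primers carrying random bases introduce new ones during successive PCR cycles, making one fragment look like many. You avoid that by deduplicating on cell and coordinates. Independent fragments rarely share both ends within a nucleus, even in polyploid hepatocytes, so little real signal should be merged. Dropping reads with matching UMIs is also safe. The two ends of a true A-B molecule get their UMIs independently and should match about once in 17 million, so that filter will remove almost nothing but artifacts.

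Nanopore errors, at about 3% or less after your cutoff, will cost some barcodes and occasionally flip an allele call, but should mostly soften imbalances slightly. Barcode concordance and concatemer removal deal with most chimeras, while species mixing measures doublets. Short fragments lacking a strain variant will be unassignable, which reduces power without favoring either parent.

The remaining risk is directional. If you align to the ordinary mouse reference, reads from the more divergent parent may fail unique mapping more often, and all three animals would share that skew. I would expect it to be modest overall and concentrated in variant-dense peaks, though that depends on your cross, and you may already have it covered.

Yes, go ahead with the bench work and filters as written. Just do the alignment against a reference with the strain SNPs masked, then assign alleles from the read bases at those positions.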